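**When brightness counts the wrong thing**

A worm biologist would naturally assume that a probe applied outside a neuron measures receptors on its surface. Yet a continuously supplied fluorescent probe rides inward with those receptors, and probably builds a large internal pool. Blocking uptake can therefore make the cell dimmer, against expectation.

A neuropathologist might equally assume that a stained nerve terminal is intact. Soon after immune injury, however, its filaments may be shattered and still take the stain, so damage goes uncounted. Both labels keep signalling after the condition they were chosen to report has ended.

*Worked case.*

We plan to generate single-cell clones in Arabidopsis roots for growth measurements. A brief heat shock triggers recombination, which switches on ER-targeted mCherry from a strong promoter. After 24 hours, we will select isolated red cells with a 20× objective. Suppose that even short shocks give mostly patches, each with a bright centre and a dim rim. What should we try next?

Selection here assumes that every labelled cell has undergone the event that produces the label. Where a signal outlives its original setting, such counts run high. The bright cell corresponds to the neuron's surface, and the rim may be the pool that has moved elsewhere. We could wrongly blame excessive recombination, weaken the shock further and lose usable clones. As with the nerve terminals, shape is more informative than brightness, though the telling shape must be learned for this system.

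ER-targeted mCherry constructs can also yield free protein, which spreads between cells through plasmodesmata. Before altering the shock, examine the rims in thin, high-magnification sections through nuclei, exposed for the dim cells. Count a cell as recombined only if it shows an ER network around a dark nucleus. If one such cell is surrounded by others with fluorescent nuclei and cytoplasm, it is probably the desired single clone. Confirm this with an ER-targeted CFP version.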